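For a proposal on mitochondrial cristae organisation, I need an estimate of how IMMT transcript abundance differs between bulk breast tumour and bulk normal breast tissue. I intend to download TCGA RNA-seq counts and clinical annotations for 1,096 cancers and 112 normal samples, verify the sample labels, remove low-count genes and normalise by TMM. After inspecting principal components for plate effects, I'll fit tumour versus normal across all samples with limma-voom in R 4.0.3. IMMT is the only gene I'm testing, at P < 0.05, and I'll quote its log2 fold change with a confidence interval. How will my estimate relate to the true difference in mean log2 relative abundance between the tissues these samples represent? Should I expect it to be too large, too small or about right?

Starting in the tissue, IMMT transcripts come from every cell present, with more fat and stroma in normal breast and more epithelium in tumours. That mixture is part of the bulk difference you want. From excision through extraction and poly(A) selection, some RNA degrades or is left behind, so could IMMT be lost preferentially in one group? Although its protein is mitochondrial, the gene is nuclear and makes an ordinary polyadenylated message. It should follow other mRNAs into the library, map adequately and easily survive your count filter. Shared losses cancel in the contrast. Even a 0.1 log2 bias would require about 7% differential recovery relative to other genes, and nothing here suggests that, particularly if your plate inspection is clean.

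The counts are then scaled by TMM, which expresses IMMT relative to the broadly unchanged majority of genes. A large, one-directional shift across most genes would move that baseline. Breast tumours show many changes in both directions, however, and trimming limits the influence of extreme ones such as adipocyte transcripts. Any residual offset should be small, and differences in total RNA per cell lie outside your question about relative abundance.

At the final fit, the roughly ten-to-one imbalance might seem to favour the tumours, but each group's mean is estimated from its own samples, so unequal numbers do not push the difference either way. The 112 normals simply limit precision. Assuming a rough standard deviation of 0.5 log2 units, the 95% interval would be about ±0.1. If tumours are more variable, the pooled variance will make it somewhat conservative.

You should expect your estimate to be about right. Because you chose IMMT beforehand, there is also no inflation from selecting a top hit. Quote it with its interval as the difference in TMM-normalised abundance between bulk tumour and bulk tumour-adjacent normal breast.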